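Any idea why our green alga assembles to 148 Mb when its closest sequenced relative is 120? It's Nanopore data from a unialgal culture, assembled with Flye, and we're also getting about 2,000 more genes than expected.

My best bet is bacteria. Unialgal cultures usually carry them, and Flye assembles their genomes very well. They may not explain everything, though: 28 Mb of bacterial DNA would hold roughly 25,000 genes, so either your eukaryotic gene predictor missed most of them or some of the extra sequence is something else.

Start with Flye's assembly_info.txt and look for circular contigs of a few megabases or contigs with unusual depth. Then plot GC against coverage in BlobToolKit, coloured by DIAMOND taxonomic hits. Remove contigs when several signs agree, such as bacterial hits throughout, distinct depth and tightly packed genes without introns. GC alone won't do, as many green algae are GC-rich too. Set the chloroplast and mitochondrion aside first, because they often get labelled bacterial.

Next is retained haplotypes, if your strain is diploid or the culture wasn't started from one cell. Run BUSCO with the chlorophyta set. Duplication above a few percent, with matching contigs at reduced depth, would justify purge_dups. Duplicates at full depth are more likely real and should stay.

The difference could also be biological, since a 23% size gap between related algae is unremarkable and often comes from transposons. Run RepeatModeler and RepeatMasker on both genomes and compare the nonrepetitive lengths. Unmasked transposons could account for the extra genes too, so soft-mask before reannotating and count one isoform per gene. Different annotation pipelines alone can disagree by 2,000 genes.

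A useful shortcut is to run OrthoFinder on both proteomes and see where your unmatched genes sit. Contaminants pile up on their own contigs, whereas transposons and real novelties are scattered among ordinary algal genes. If extra genes sit in long, repeated blocks within algal contigs, check those for viral polymerase and capsid genes. A large integrated DNA virus can add host-like genes with every copy, and these should be counted separately.

If it is still unclear, get an independent size from flow cytometry or Illumina k-mers. Should that come out near 148 Mb, with clean contigs and even depth, your alga simply has the bigger genome.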